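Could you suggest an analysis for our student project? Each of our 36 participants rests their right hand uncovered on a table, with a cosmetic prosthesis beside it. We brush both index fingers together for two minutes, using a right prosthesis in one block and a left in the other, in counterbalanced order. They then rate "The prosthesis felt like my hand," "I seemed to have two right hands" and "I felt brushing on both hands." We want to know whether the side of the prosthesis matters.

Most people would average the three answers and compare blocks, but that can bury a real effect. When the real hand is visible, a wrong-sided prosthesis can feel less like one's own while the brushing is still felt on both hands. The touch item then adds noise and almost no difference.

Declare "The prosthesis felt like my hand" your primary outcome. Calculate right minus left for each participant, run a paired t-test, and report dz = t/√n. Analyse "two right hands" separately, because someone looking at a left prosthesis might reject it on wording alone.

Treat brushing on both hands as secondary. High ratings in the left block would neither show ownership nor mean that your control failed. Support for this persistence is limited, and a small drop is possible, so examine it in your own data. To say that ownership falls more than touch, subtract each person's touch difference from their ownership difference and test the result against zero. To say that touch is unchanged, you need an equivalence test with bounds chosen beforehand.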